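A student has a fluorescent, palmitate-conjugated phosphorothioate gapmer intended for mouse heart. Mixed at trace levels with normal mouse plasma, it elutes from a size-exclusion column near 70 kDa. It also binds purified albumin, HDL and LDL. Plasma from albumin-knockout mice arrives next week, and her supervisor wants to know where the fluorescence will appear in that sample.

**1. Most people would first cross out albumin and hand its share to lipoproteins. What does that miss?**

The phosphorothioate backbone binds proteins independently of palmitate. Histidine-rich glycoprotein (HRG) binds with low-nanomolar affinity and is about albumin's size, so the 70 kDa peak never proved albumin binding.

**2. How should she make her prediction?**

She should measure Kd with and without palmitate, adding HRG and transferrin to her panel. Each carrier's weight is w = C/Kd, where C is its binding-site concentration, and its share is w/(1 + Σw). She then drops albumin, substitutes knockout concentrations and sums shares by elution window. Illustratively, 1 µM HRG with a 4 nM Kd scores 250, against roughly 30 for each lipoprotein. She should expect the main peak to remain at 60–80 kDa.

**3. Would an unmoved peak establish HRG as the carrier?**

It would not, because similarly sized proteins elute together. Evidence for this pattern is thin, and HRG remains a candidate. She should deplete it, look for lost signal, and add it back.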